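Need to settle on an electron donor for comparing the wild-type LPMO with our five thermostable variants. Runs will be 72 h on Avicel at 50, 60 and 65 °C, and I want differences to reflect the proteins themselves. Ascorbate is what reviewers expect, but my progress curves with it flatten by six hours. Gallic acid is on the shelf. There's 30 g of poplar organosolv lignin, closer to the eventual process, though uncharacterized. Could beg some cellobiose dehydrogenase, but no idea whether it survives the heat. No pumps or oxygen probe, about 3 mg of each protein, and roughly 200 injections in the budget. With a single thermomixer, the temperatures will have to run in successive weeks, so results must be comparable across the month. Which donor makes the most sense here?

Gallic acid is your best choice. It is a defined compound you can prepare identically each week, generally sustains LPMO reactions longer than ascorbate, and is less sensitive to stray copper, which can make protein preparations look different. Cellobiose dehydrogenase would add its own heat stability to the comparison, while the lignin would release an unknown mixture of reductants that changes with temperature.

Start with 1 mM fresh gallic acid, 1 µM LPMO and 10 g/L Avicel in 50 mM phosphate at pH 6.0, using 1 mL in 2 mL screw-cap tubes at 1,000 rpm. That takes only about 30 µg of protein per tube. Copper-load and desalt all six proteins identically, use one buffer batch because gallate oxidation is very sensitive to pH, and weigh tubes to check evaporation.

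Gallate also oxidizes faster when hot, so first spend about 15 injections on a wild-type pilot at 65 °C. If the curve flattens, split the reaction and add fresh donor to one half and fresh enzyme to the other. If donor restarts it, schedule identical daily top-ups for every tube. If enzyme does, you are seeing inactivation. Try this on ascorbate too, since your plateau could be either.

Six proteins in triplicate at three temperatures, sampled at 6, 24 and 72 hours, take 162 injections, leaving about 20 for standards and blanks. I'd use duplicates at 50 °C to free another 18. Filter and freeze samples, and inject the same reference digest with every sequence to track drift. For a C1 oxidizer, digesting the filtrates with an endoglucanase simplifies quantification.

Compare each variant with the wild type at the same temperature, emphasizing how long it keeps working, since initial rates largely reflect peroxide supply. Melting temperatures will help separate unfolding from oxidative damage. Finish with endpoints for the wild type and best variant on ascorbate for the reviewers, and on lignin for process relevance.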